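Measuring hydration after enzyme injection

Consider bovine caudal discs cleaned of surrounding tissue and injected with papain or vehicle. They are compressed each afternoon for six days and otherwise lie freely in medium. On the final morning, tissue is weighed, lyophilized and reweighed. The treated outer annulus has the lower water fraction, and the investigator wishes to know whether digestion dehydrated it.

Answering requires a starting value, because control annulus can swell during culture while treated annulus remains near native hydration. Randomly reserve discs from each animal for measurement before culture, washing all groups identically. Compare all three groups, using intervals that account for animal and multiplicity.

Treated values below fresh indicate dehydration, vehicle values above fresh indicate swelling, and both can occur together. Declare a match only when the interval falls within a predefined margin. Findings are few and conflict between laboratories, so verify the swelling locally with a fresh-versus-vehicle pilot.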